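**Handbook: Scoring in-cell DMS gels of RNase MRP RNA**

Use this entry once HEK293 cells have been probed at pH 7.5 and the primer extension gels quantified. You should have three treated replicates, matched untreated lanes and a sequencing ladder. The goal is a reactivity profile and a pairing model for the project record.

1. Plot reproducible, above-background U and G stops separately before masking. Reactive uridines may be pseudouridines, and routine masking hides them.
2. Restrain folding with A and C alone, because U bands may reflect modification.
3. Compare reactive uridines with known modification sites, then test them as follows. Findings differ among labs, so DMS only nominates candidates.
4. Incubate about 30 micrograms of DMS-free total RNA with 0.17 M CMCT in denaturing urea-bicine-EDTA buffer (near pH 9, 10 minutes, 37 °C). This carbodiimide labels G, U and pseudouridine.
5. Precipitate, then incubate in 50 mM sodium carbonate with 2 mM EDTA (pH 10.4, four hours, 37 °C), so that only pseudouridine stays labeled.
6. Map stops beside a no-CMCT control. Widespread G and U stops suggest incomplete reversal. Leave strong natural stops unassigned, since they obscure the signal.
7. Score double positives as probable accessible pseudouridines, and CMCT-only sites as probable shielded ones. Consider an unusual environment for DMS-only sites, where modification lacks support.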